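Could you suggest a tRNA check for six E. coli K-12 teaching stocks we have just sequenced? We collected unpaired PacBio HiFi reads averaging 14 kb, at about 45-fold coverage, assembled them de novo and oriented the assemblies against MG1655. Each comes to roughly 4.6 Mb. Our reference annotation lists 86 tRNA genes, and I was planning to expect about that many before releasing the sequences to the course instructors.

Go ahead and expect about 86. Drafts lose around half their tRNA genes when unpaired reads of a few hundred bases cannot cross tandem arrays and rRNA operons, so those loci drop out at contig breaks. Your 14 kb reads span both, and no discount is needed.

Run the same predictor, with the same settings, on MG1655 and all six assemblies. Compare each count with that reference result. If a stock falls short, align it to MG1655 and inspect the reads at the affected locus for a real deletion or an assembly error.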